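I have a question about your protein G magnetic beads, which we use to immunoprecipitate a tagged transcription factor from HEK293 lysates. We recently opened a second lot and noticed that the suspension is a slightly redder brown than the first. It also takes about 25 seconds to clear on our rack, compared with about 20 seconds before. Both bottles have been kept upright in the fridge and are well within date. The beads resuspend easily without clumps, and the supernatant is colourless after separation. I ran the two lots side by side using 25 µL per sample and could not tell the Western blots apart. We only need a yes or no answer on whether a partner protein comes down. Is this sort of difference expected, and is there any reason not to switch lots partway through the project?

Yes, small differences like these are normal between lots, and I see no reason not to switch. Shade and clearing time vary a little with the iron oxide and particle size, and neither measures how well the protein G binds. Easy resuspension and a colourless supernatant are what you want to see, and your matching Western blots are the most relevant test for a yes or no co-IP.

Keep using 25 µL with your usual negative control, and allow about a minute on the rack so that the slower beads are fully collected at each wash. Note the lot number and changeover date in your records, and carry on with the project.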